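An experiment can lose a real effect when its control quietly does part of the treatment's work.

Microbiologists test whether a fungus needs a gene by fitting a switch that dims it in a mouse's lungs but keeps it on in the brain. The fungus can struggle in the brain too, probably from too much gene activity, so that comparison undersells the gene's importance.

Immunologists measure how cells follow a chemical trail out of a gel, using evenly distributed chemical as the control. Cells can edge outward even then, possibly because the gel captures some and creates a slight trail. In both fields, subtracting the control discards part of the answer.

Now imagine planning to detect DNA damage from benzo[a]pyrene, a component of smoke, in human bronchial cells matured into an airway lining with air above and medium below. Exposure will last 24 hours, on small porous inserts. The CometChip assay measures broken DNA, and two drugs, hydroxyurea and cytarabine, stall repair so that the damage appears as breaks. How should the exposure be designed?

Those drugs must go into the controls as well, where, like the switch in the brain or the chemical in the gel, they may produce a signal of their own. Too much would leave the pollutant looking innocent.

How much is too much has to be measured. The customary 1 mM hydroxyurea and 10 µM cytarabine suit simple sheets of bronchial cells, but damage the matured lining, for reasons still unknown. Start at a quarter of that, 0.25 mM and 2.5 µM, in the medium. Test weaker, stronger and drug-free versions, each with and without about 0.57 µg/cm² of benzo[a]pyrene on the surface. Keep a mixture that exposes the damage while leaving controls healthy, with around a fifth of their DNA in the comet-like tails.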